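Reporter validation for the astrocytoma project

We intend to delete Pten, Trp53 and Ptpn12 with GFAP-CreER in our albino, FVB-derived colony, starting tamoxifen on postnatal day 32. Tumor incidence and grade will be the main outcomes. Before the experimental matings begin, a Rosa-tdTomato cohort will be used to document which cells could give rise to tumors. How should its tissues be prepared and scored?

Red cells appear wherever Cre recombines the reporter, whereas tumors appear only where the deleted genes suffice to produce them. One GFAP-CreER line recombines in rare skin endothelial cells. Pten/Trp53 loss leaves the skin free of vascular lesions, but our intended triple deletion gives angiosarcoma in almost every mouse of that line.

1. Induce on day 32 with the project's regimen, so the map applies to our cohort. Keep uninduced and Cre-negative controls to recognize leak and background.

2. Take brain, mediastinum and several skin samples from multiple mice. These angiosarcomas are mostly cutaneous and occasionally mediastinal, so brain alone is inadequate.

3. Cut frozen sections at 12 µm and apply anti-CD31 at 1:100 with tyramide amplification, because glial stains leave endothelium unidentified.

4. Find the vessels before opening the red channel, then inspect each one. Rare cells are easily passed over otherwise.

5. Verify candidates in confocal stacks, since neighboring cells can overlap the lining.

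6. Treat even sparse Cre-dependent labeling as a possible tumor source. Check the cohort for dark lesions, which stand out on albino skin, and open the chest at every necropsy.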